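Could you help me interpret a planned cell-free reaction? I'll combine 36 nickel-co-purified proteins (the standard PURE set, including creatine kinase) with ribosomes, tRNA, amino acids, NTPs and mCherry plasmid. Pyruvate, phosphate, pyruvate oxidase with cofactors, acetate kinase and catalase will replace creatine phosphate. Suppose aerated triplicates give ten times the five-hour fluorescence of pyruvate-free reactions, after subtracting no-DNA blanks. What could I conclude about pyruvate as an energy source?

Let's start with what the standard PURE reaction relies on. It was built from individually purified proteins, with little stray metabolism and a fuel that needs no oxygen. Nucleoside diphosphate kinase passes phosphate from ATP to GDP, and myokinase recovers AMP. We still have both, so ATP made by acetate kinase can support all of translation.

We also still have creatine kinase, so could it be supplying the energy? It would need a substantial pool of creatine phosphate, and we have added neither that nor creatine. Any traces surviving purification would be negligible beside the starting NTPs. The enzyme is also present in both arms, so it cannot plausibly create a tenfold difference.

Our proteins are co-purified, so we may have carried over some E. coli enzymes that use pyruvate. To explain the signal, these traces would need a complete route to ATP, generally requiring cofactors such as CoA, NAD or quinones, and would have to rival the enzymes we added deliberately. That is unlikely, and pyruvate would still be the fuel. Omitting pyruvate oxidase would confirm the route.

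Finally, the usual readout assumes that oxygen is available to mature mCherry, and our oxidase competes for it. Aeration, the oxygen returned by catalase and five hours of incubation all help. Any remaining shortage would dim the pyruvate reactions, making us underestimate the benefit.

So, provided the pyruvate stock is neutralized, we can conclude that pyruvate serves as an energy source for protein synthesis without creatine phosphate, most likely through acetyl phosphate and acetate kinase. The pyruvate-free signal mainly reflects what the starting NTPs can support. The tenfold figure describes fluorescent protein yield at five hours, and to rank pyruvate against creatine phosphate we would need that formulation run alongside.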